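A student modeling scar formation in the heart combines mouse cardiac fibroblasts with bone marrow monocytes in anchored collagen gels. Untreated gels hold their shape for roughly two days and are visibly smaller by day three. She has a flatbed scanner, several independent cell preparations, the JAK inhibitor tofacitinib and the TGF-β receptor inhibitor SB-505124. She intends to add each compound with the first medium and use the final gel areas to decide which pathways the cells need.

**Question 1. If her tofacitinib gels shrink normally, can she rule out JAK signaling?**

No. She must also test gels that first meet the drug later. In fibroblast–monocyte gels, tofacitinib can appear inactive when supplied at the start yet stop most contraction when supplied a day afterward. SB-505124 can show the opposite behavior. TGF-β may initiate the process while JAK-activating cytokines act later, although that does not fully explain the early failure.

**Question 2. How should she run and score the experiment?**

She should cast 250 µL gels without drug in 48-well plates, starting with about 200,000 fibroblasts and one million monocytes each. They set for 1 h at 37°C, stay attached and receive 750 µL of medium, which marks 0 h.

Every preparation supplies triplicates for vehicle, tofacitinib at 0 h and tofacitinib at 24 h. Adding 10 µL of 100 µM drug gives about 1 µM across gel and medium. Undosed arms receive matched vehicle each time, and the medium stays in place to retain secreted signals. She also needs fibroblast-only gels as a noncontracting reference and co-cultures with 5 µM SB-505124 from 0 h as an inhibited reference.

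Daily scans must show that vehicle gels were still full size at 24 h. At 72 h, percent contraction is 100 × (uncontracted area − final area) / uncontracted area. She compares means paired by preparation, treating the 24 h arm against vehicle as the deciding JAK test.

**Question 3. What if that arm also contracts?**

She should confirm that the drug suppressed phospho-STAT3 in parallel gels, then stagger first additions across the lag. The 24 h choice rests on little evidence and may not suit mouse heart cells. Redosing from the start cannot be assumed to replace this, since early exposure might alter the cells. Nor can a pathway reporter, whose signal may fall even when that pathway is needed.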